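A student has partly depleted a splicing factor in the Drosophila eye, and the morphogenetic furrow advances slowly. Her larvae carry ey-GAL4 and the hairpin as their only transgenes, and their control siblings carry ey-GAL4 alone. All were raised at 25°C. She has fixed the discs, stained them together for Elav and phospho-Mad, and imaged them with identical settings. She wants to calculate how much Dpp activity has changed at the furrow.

Start with what produces a pixel value. Within the detector's linear range, intensity is approximately I = b + cA, where b is background, c is the staining and imaging gain, and A is the amount of phospho-Mad.

Next, ask what sets A. In animals carrying a pathway reporter, it could depend on the knockdown, the reporter and their interaction, since an insertion tolerated by healthy tissue can worsen weakened tissue. That design requires comparing the knockdown with and without the reporter. These larvae carry only the driver and hairpin, and the antibodies arrived after fixation. The readout cannot have altered development, so the ordinary comparison applies.

Subtracting background leaves cA. Shared staining and imaging make c approximately equal between groups, so it cancels:

Relative phospho-Mad = mean(I − b) in knockdowns / mean(I − b) in controls.

Measure a strip of fixed width along each furrow, subtract background, and keep one value per disc. Report the ratio with a confidence interval, treating larvae as the replicates. An interval wholly below one supports reduced Dpp activity at the furrow.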